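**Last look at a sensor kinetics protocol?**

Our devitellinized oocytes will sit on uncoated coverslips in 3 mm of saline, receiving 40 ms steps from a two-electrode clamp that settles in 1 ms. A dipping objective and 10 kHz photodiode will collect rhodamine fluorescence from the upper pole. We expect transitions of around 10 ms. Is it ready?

**Best answer**

Instrument speed is the standard concern, but both clamp and detector comfortably outrun your transitions.

Bare membrane on glass made me pause, since a surface supplied through a thin cleft of fluid is late reaching its commanded voltage. In TIRF recordings of the underside, this stretches the apparent kinetics, and calls for a conductive cushion of high-molecular-weight polyethylenimine.

For that to happen, though, the light must come from membrane lining the cleft. Yours comes from the top of the cell, which faces open saline and charges at the speed of the clamp. A cushion would add nothing to this optical measurement, so keep the uncoated coverslips and run it as planned.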